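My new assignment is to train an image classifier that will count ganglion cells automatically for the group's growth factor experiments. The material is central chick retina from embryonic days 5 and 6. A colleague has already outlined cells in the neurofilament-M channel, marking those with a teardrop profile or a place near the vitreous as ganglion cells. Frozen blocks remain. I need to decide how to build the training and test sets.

The classifier can only be as accurate as its labels, and these outlines do not establish cell type. Every class of retinal neuron expresses neurofilament-M transiently as a precursor, and RA4 has the same weakness. Amacrine and horizontal precursors heading toward the vitreous would satisfy my colleague's rules. A model could score beautifully on held-out images while repeating that overcount in every future experiment.

I will make new annotations from the blocks, keeping stage and distance from the optic nerve head consistent. The channels will be DAPI, Islet1, Prox1 and choline acetyltransferase. A positive example must contain Islet1 and lack the last two, wherever it lies. I need that fourth channel because cholinergic amacrine cells are also Islet1-positive and Prox1-negative. They appear around day 6, possibly sooner if a growth factor hurries development.

Then I can split training and test data by embryo. These identities have no lineage tracing behind them, so I will compare predictions with Brn3a on neighboring sections. I will also restrict the tool to day 6 or earlier, since Islet1 broadens afterward.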